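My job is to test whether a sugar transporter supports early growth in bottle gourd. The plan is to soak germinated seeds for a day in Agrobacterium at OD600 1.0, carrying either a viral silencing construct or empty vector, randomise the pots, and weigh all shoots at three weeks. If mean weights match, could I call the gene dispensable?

Uneven lighting is the obvious worry, but randomising the pots takes care of it.

I'm less comfortable assuming that a forceful treatment must have taken effect. Beyond some level, pressing harder often reduces the usable product. Lung organoids driven to mature by a drug plus growth-factor withdrawal can, for unknown reasons, become hard to recover as intact cells.

My pressure is bacterial load, and my product is silenced plants. At 1.0, only about a quarter of soaked bottle gourd seedlings are silenced, possibly because of stress. The rest would dilute any weight difference, and I might dismiss a gene that matters.

So no, I couldn't. Day-long seed soaks need fewer bacteria than leaves do. I'll set both groups to OD600 0.4, where limited evidence suggests about nine in ten respond, and soak without vacuum or additives. I'll interpret the weights only after RT-qPCR confirms knockdown.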